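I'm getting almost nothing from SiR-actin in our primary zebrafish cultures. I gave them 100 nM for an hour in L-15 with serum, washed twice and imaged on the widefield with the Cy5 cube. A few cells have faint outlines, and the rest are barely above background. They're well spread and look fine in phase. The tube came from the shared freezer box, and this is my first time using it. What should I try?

You're most likely underloading. A dose of 100 nM suits incubations of six to twelve hours, whereas a one-hour stain usually needs about 1 µM. Try that for one to two hours at your normal culture temperature, and image without washing. The free probe is only weakly fluorescent, and washing lets signal leak away.

The next suspect is efflux, which often leaves just a few cells labelled. Run 1 µM with and without 10 µM verapamil, plus a third well at 100 nM overnight. If verapamil helps, keep it in during imaging, unless you're studying cardiomyocytes or calcium signalling, as it blocks calcium channels. Reducing serum during loading may also help.

If all three stay dark, question the shared tube, which may be degraded or more dilute than the usual 1 mM. Test it on formaldehyde-fixed, Triton-permeabilised cells. Bright fibres mean the probe and optics are fine and live loading is the problem. If those are dark too, check the microscope with a known far-red sample, since some lamps are weak there, then get fresh probe.

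For long movies, go back to 100 nM or less, because SiR-actin stabilises filaments at higher doses. SPY555-actin or Lifeact are good live alternatives, and phalloidin is easiest if you only need snapshots.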